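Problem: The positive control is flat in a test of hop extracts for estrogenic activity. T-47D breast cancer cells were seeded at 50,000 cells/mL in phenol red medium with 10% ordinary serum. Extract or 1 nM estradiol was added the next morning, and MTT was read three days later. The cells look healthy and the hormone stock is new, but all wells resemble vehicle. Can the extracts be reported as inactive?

They cannot until the positive control works.

Likely cause: Breast cancer cells secrete unidentified factors that accumulate, promote growth and blunt the response to estradiol. Saturation by background estrogen is less likely, since this medium holds only about 7 pM estradiol and phenol red contributes little. Re-dosing, raising the dose and topping up all leave those factors in the well.

Remedy: Remove the old medium every day.

1. Seed near 10,000 cells/mL and allow overnight attachment.
2. Prepare extracts, estradiol and vehicle at final concentration in fresh, warm medium, with matched solvent.
3. Aspirate essentially all the medium, a few wells at a time, and immediately add treatment down the wall.
4. Repeat every 24 hours, including in vehicle wells.

Check: Calculate (treated − blank)/(vehicle − blank) and confirm with cell counts, because extracts can interfere with MTT. Controls may grow more slowly, so inspect them for aspiration losses. Support for this remedy comes from one laboratory's estradiol work, so pilot it against unchanged medium at two densities before retesting the extracts.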